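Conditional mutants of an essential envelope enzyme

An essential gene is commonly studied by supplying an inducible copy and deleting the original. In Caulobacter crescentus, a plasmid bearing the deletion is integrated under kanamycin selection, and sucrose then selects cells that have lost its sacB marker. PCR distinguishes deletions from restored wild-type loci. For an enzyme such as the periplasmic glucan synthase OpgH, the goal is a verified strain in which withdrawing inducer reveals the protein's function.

The customary procedure uses PYE throughout and assumes that induction makes the deletion harmless. For OpgH, this can yield essentially no mutants, even though a finished depletion strain thrives in PYE with inducer. Such strains should instead be built in M2G minimal medium, at 30°C, as follows.

1. Sterilize agar in water, let it cool, and supplement it to give 1.5% agar, 0.3% glucose, 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2 and 10 µM FeSO4-EDTA. Prepare matching liquid medium.
2. Keep cells in M2G with inducer, for example 0.5 mM vanillate, without interruption. It is not known when the losses occur, so the rule covers recovery and outgrowth broths as well as integrant, sucrose and patch plates.
3. Wait three to five days for each set of colonies, adjusting to their size.
4. Amplify across the locus, from outside the homology arms, in about 24 colonies that resist sucrose and have lost kanamycin resistance. The probability of finding no deletion is (1−f)^n for frequency f and n independent colonies, so 24 negatives place f under roughly 12%. Reconsider the medium and complementation before enlarging the screen.
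5. Verify by spot dilution that growth requires inducer, as it does even in M2G. Under the microscope, induced cells should appear normal, whereas washed cells bulge near the stalked pole after some five hours in inducer-free PYE, and more slowly in M2G.
6. Culture the confirmed strain in either medium with inducer, but make all subsequent derivatives in M2G.

The probable explanation is that cells with altered glucan synthesis cannot withstand low osmolarity during transformation and selection. Support is only qualitative, and PYE supplemented with salt or sucrose has not been validated as an alternative. For other envelope or osmotic homeostasis genes, attempting both media side by side shows whether the choice matters. Unrelated deletions can normally stay in PYE.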